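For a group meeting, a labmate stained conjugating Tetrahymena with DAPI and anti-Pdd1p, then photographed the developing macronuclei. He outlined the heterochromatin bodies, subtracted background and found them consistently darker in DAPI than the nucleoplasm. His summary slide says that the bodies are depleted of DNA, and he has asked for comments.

That conclusion is probably backward. Pdd1p bodies stain weakly with DAPI but brightly with an anti-DNA antibody, which suggests concentrated DNA, although the evidence is qualitative. He should repeat the staining with an antibody against double-stranded DNA, include a DNase control, and divide body intensity by nucleoplasm intensity after subtracting background from each. He should expect the antibody ratio to exceed 1. In situ hybridization for an eliminated repeat can confirm that germline-limited DNA is inside. Trying propidium iodide instead would be inconclusive, since whatever hinders DAPI might hinder it too.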